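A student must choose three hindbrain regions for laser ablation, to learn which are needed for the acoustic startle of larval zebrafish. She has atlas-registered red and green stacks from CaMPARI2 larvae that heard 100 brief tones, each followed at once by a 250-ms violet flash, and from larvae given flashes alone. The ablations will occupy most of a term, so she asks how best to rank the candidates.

A target list is only as reliable as its map, and this map was probably illuminated too early. Although a startle is over within 200 ms, CaMPARI2 labels it best when light begins about 500-750 ms after the sound. Even a 250-ms onset gives weaker, less repeatable labeling, so an important region could rank low. Reanalysis cannot recover conversion that never happened.

Before ablating, repeat the mapping with a 250-ms, 405-nm pulse starting 750 ms after each tone. Deliver about 100 trials, 45 s apart, at roughly 1.1 W/cm². Controls should hear the same tones, with each pulse ending at tone onset, which also matches slow changes in behavioral state. For every registered region and fish, calculate log2(R / median control R), where R is red divided by green.

Shortlist regions that are both strongly and consistently enriched, provided known auditory and reticulospinal regions rank high. Because laboratories differ on the benefit of waiting, first compare onsets of 250, 500, 750 and 1,000 ms in about ten larvae each.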